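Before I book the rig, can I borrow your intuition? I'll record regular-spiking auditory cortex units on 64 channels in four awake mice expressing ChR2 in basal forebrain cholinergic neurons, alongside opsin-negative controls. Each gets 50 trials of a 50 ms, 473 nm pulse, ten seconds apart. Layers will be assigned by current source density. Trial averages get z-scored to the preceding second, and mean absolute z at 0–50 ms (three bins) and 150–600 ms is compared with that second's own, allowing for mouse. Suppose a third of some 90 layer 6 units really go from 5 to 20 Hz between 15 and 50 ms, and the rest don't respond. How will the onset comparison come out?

A misleading onset result with clean opsin-negative controls would most plausibly trace back to the summary statistic. Absolute z is positive even for noise, and a three-bin average fluctuates much more than a whole second's average. For unresponsive units it should be about 0.8, with a standard deviation of roughly 0.35, so some individual units will look responsive by chance. However, the baseline also averages about 0.8, and using fewer bins adds scatter without raising the mean. Normalising the baseline to itself slightly favours the test window, but with about 60 baseline bins that bias is only a few hundredths.

The proposed signal is far larger. At 5 Hz, a 17 ms bin collects about four spikes over 50 trials, with a Poisson standard deviation near two. At 20 Hz it collects about 17, giving z near 6. With two of the three bins fully driven, responders should average roughly 4.4. Thirty such units and sixty at 0.8 give a population mean near 2.0, an excess of 1.2 with a standard error around 0.2. A diffuse rate change could also raise absolute z, but the stipulated response is a prompt fourfold step, and ten seconds between pulses should leave little carryover.

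The remaining route to failure is a missed effect because the responders come mostly from one mouse, through uneven expression or fibre placement. That would require marked imbalance. With roughly 22 units per animal, even four responders would lift that animal's mean by about 0.6.

The layer 6 onset comparison should therefore come out clearly positive, with mean absolute z of roughly 2 against 0.8, and should survive allowing for mouse if responders are reasonably spread across animals. Opsin-negative mice should stay near 0.8. The difference will reflect a real, time-locked response carried by about a third of the units.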